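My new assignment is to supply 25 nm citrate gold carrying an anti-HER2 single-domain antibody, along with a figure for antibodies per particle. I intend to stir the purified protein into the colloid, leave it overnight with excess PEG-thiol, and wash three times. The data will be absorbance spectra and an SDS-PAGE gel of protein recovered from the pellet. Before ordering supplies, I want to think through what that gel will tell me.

A band on this gel comes from protein that stays with the gold through every wash and is then released by DTT and hot SDS. With my recipe, there may be no band at all. Unmodified antibody can be undetectable after an excess thiol backfill, whereas a sulfur-terminated PEG linker keeps about half the input attached.

Since the outcome varies between labs, I need to check my own conjugate. I will split an adsorbed batch, give one half PEG-thiol and the other Tween-20, wash both, and compare them with antibody-free gold on a HER2 dot blot.

For the count, I will divide moles of antibody, read against gel standards, by moles of particles, found from absorbance at 450 nm using 1.1 × 10⁹ M⁻¹ cm⁻¹. An empty lane means less than my faintest visible standard.

If both halves bind well, I will keep adsorption. If the backfilled half fails, I will react the protein with 5 kDa OPSS-PEG-SVA at 20 linkers per antibody, add 50 antibodies per bare particle, then backfill, wash and count.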